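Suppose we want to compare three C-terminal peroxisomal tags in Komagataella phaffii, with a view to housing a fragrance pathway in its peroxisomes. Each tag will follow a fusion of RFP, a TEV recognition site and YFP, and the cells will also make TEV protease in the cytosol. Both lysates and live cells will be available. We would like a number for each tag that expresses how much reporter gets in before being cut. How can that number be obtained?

Begin with the fate of one molecule. If it is cut in the cytosol, its RFP loses the tag and stays outside. If it is imported first, its RFP ends up inside, whatever happens to the linker afterward. Location thus records which event came first.

A blot records only whether the linker is intact. To read that as import, we must assume both that import ends cleavage and that the protected amount is large enough to detect. In glucose-grown Saccharomyces cerevisiae, this reading fails: PTS1 and ePTS1 blot alike, though their peroxisomal RFP enrichment differs about tenfold at high protease. Which assumption is at fault remains open. For Komagataella, location is the sensible starting point, subject to an independent check.

1. Let the cell volume be V and the peroxisomal share be v, treating the remainder as cytosol.
2. Let P and C be the mean RFP brightness of peroxisomes and cytosol in live confocal images. Take brightness as proportional to concentration.
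3. The amounts inside and outside are then proportional to PvV and C(1 − v)V.
4. The imported fraction is the inside amount over the total, so f = Pv/[Pv + C(1 − v)].
5. Divide through by C and write B = P/C. This gives f = Bv/(Bv + 1 − v).

For a fixed v, f always rises with B. Strains that share v can therefore be ranked by B alone, although their absolute fractions remain estimates. If B were 10 and v were 0.0085, f would be 0.085/1.0765, or about 8%.

That volume belongs to glucose-grown S. cerevisiae. Measure your own, especially on methanol, which greatly enlarges the peroxisomal compartment in Komagataella.

Image all three tags at one high protease level, with no-protease controls. Order them by B, confirm the order with a protease-free enzyme sequestration assay, and build the pathway with the confirmed leader.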